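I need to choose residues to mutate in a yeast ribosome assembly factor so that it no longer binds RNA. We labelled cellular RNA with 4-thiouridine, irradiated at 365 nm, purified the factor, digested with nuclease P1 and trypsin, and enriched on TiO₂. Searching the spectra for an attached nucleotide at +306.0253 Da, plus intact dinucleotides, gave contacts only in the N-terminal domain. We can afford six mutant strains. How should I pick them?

In samples prepared this way, the most frequent adduct can be a single nucleotide with two phosphates, even though P1 leaves 5′-monophosphates. Neither your mononucleotide nor your dinucleotide masses cover it, so your map may lack its best contacts.

Before ordering primers, search again with +385.9916 Da (4-thio-UMP − H₂S + HPO₃) added. Allow any residue and at least two missed cleavages, treat the adducts as cleavable, and filter at 1% false discovery rate. Leave protein phosphorylation out.

A phosphopeptide carrying the ordinary adduct weighs exactly the same, so inspect new matches for several fragments showing unphosphorylated serine, threonine and tyrosine. Also treat a parallel sample with lambda phosphatase, which acts poorly on nucleotides. If a separate search shows ordinary phosphopeptides falling while the new matches persist, that points to a phosphate on the nucleotide.

Evidence for this adduct's dominance is limited, so count how often each form occurs in your files. Then choose six residues from the revised map, favouring those localised by clear fragment ions in repeated spectra.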